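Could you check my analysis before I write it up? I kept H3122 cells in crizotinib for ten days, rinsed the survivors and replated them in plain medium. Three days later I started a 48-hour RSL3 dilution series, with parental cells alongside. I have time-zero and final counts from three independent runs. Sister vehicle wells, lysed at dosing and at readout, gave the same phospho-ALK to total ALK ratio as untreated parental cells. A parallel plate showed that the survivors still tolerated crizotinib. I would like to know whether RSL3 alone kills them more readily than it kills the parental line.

The standard analysis divides each treated well by its vehicle control, and its weakness is that it assumes the first drug has stopped acting. When a kinase stays suppressed after rinsing, the controls are still inhibited, and a supposed single agent is effectively part of a combination.

Your sister wells rule that out. ALK phosphorylation was at the parental level both when RSL3 went in and when you counted, so go ahead with the standard analysis.

1. Within each run, divide the treated counts by the mean vehicle count for the same population.
2. Fit dose-response curves for survivors and parental cells, and compare their log IC50 values, paired by run.
3. Show the change from time zero too, since the populations may grow at different speeds. A count below the starting number indicates net cell loss.
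4. Present the crizotinib plate as evidence that the cells were still tolerant.

If the survivors die at lower concentrations, you can report greater sensitivity to RSL3 without concurrent ALK inhibition. You do not need a longer washout or any extra arms.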